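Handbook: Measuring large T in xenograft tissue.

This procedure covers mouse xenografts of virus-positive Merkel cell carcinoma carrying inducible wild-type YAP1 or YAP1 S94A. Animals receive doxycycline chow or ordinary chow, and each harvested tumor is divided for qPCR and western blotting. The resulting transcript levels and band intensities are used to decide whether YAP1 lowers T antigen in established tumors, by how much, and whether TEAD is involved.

1. Include tumors carrying inducible GFP in the same vector. In culture, S94A can raise T antigen while wild-type lowers it, so using S94A tumors as the reference risks overstating repression.

2. Assign both diets to every line, because lines may differ before induction.

3. Harvest before extensive cell death, and use human-specific reference assays. Dying tissue and mouse stroma distort normalization.

4. Check that human CCN1 rises only with wild-type. This verifies the TEAD defect, but leaves other mutant activities open.

5. For each line, subtract mean log2 expression on ordinary chow from that on doxycycline. Then subtract the GFP difference from each YAP1 difference to remove shared induction effects.

6. Report both adjusted values with two-sided tests, since either construct may move expression up or down. A wild-type decrease with an unchanged or increased mutant value supports TEAD dependence. Matching decreases suggest stress or a TEAD-independent route.

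7. Confirm each direction by blot. The mutant-driven increase rests on limited cell culture evidence, so use a pilot to learn whether it occurs in tumors and how many animals you need.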